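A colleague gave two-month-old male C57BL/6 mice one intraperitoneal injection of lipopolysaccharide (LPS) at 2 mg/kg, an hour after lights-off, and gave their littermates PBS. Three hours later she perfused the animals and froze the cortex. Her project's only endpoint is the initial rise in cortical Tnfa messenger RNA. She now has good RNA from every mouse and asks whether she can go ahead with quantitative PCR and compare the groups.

Run the PCR and compare the LPS mice with their time-matched littermates as planned. One injection suits this question.

Single dosing becomes troublesome when the goal is measurable fluorescein leak across the blood-brain barrier in surviving mice. There, an evening dose of 3 mg/kg may do too little while 5 mg/kg can be lethal, so 2 mg/kg on two consecutive evenings is a better starting point. Even that varies between laboratories and needs a small local check of leak and survival.

Her only endpoint, however, is the initial transcriptional response. Cortical Tnfa can rise within hours without measurable tracer leak, so nothing pushes her toward a dangerous dose. Adding a second injection would mean measuring the response of an already inflamed animal.

She should confirm primer efficiency and reference gene stability, and include controls without template and without reverse transcriptase. For each mouse, she should subtract the reference Ct from the Tnfa Ct, then compare these ΔCt values between groups. With efficiencies near 100%, she can report fold change as 2^(−ΔΔCt).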